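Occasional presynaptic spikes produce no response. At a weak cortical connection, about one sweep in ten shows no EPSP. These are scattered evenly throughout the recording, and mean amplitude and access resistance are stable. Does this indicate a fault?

No. Transmitter release is probabilistic, and 10% failures is entirely normal for a weak cortical connection. For example, four sites each releasing with a probability of 0.44 would all fail about one time in ten. Evenly scattered failures with stable amplitude and access are what a healthy recording should show.

Keep recording, and include the failures in the mean amplitude, excluding only sweeps without a presynaptic spike. If you plan to report the failure rate, average the apparent failures aligned to the spike. A flat trace supports true failures, while a small residual EPSP means that some responses are hidden in the noise.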